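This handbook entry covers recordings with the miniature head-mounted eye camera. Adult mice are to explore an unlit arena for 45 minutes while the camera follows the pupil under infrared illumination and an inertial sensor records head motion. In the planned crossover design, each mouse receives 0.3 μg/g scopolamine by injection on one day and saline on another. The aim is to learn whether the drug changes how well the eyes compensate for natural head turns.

1. Plan on pilocarpine plus topical brimonidine 0.2%/timolol 0.5% (Combigan) for both drug and saline days. Pilocarpine alone does not hold the pupil small enough in darkness after scopolamine, an observation that so far is informal. The combination allows tracking in adult mice at this dose, and matching the drops keeps eye treatment out of the drug comparison.

2. Do not schedule a wait for the pupil to recover. Even in room light, dilation appears about five to seven minutes after injection and persists for 90 minutes or more.

3. Pilot the drops in a few scopolamine-treated mice wearing the camera. Use the normal pilocarpine dose and the smallest volume of brimonidine/timolol that covers the eye. Write down the volumes and times, because no optimal schedule has been defined.

4. Log pupil diameter and lost frames for all 45 minutes in the dark. Success means that the pupil stays small and few frames are lost right to the end.

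5. Monitor alertness and body temperature. Eye drops can be absorbed into the body, and a sluggish mouse will also explore differently.

6. On another day, give the same mice scopolamine with pilocarpine only. This shows whether our camera and schedule need the extra drops.

7. Compare compensatory eye movement gain under the two regimens in a few saline-treated mice, since an effect of the drops themselves has been neither shown nor excluded. Use separate days and balance the order. Retesting within one session lowers vestibulo-ocular gain by about a tenth, which could be mistaken for such an effect.

8. Fix one regimen before the crossover begins. Keep pilocarpine alone if it tracked well throughout the scopolamine pilot. If the combination reduced control gain, alertness or temperature, adjust the dose and repeat the pilot. In all other cases, use the combination at every session.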